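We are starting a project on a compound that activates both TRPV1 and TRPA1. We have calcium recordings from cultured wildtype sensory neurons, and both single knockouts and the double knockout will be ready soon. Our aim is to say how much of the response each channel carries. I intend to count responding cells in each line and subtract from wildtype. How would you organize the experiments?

Put an acute blockade experiment beside each knockout. Subtraction assumes that the remaining channel works normally, yet deleting TRPV1 can remove nearly all TRPA1 responses to the nitric oxide donor SNAP. Blocking TRPV1 largely spares them, and strong mustard oil still activates the knockout cells.

Support for this is narrow and reports from different labs are mixed, so test your own compound. Weak agonism is no guide, since many TRPV1 knockout neurons still respond to lidocaine.

Begin with a pilot in all four genotypes, scoring fast and slow responses separately. Measure amplitude as well as the percentage responding, because cells can cross threshold with much smaller signals. In wildtype cells, start 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1 three minutes before your compound.

If deletion removes something that an effective antagonist spares, suspect a weakened partner. Try restoring it with 100 µM forskolin plus 50 µM m-3M3FBS for ten minutes, keeping untreated controls. Recovery implicates the remaining channel, provided sensitized double knockouts stay at background and still respond to ATP.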